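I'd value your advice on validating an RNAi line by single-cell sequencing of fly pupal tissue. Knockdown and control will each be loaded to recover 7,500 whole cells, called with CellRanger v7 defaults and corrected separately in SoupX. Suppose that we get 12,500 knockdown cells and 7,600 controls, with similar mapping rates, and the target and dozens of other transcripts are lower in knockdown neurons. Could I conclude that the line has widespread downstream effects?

Your comparison comes after two separately fitted corrections, and one is fitted to many more objects than you expected to collect. When extra objects contain little except background, they can make the whole batch seem heavily polluted. That batch then has too much taken away, which creates differences of its own.

The 5,000 additional knockdown barcodes could be such objects. Empty droplets resemble total contamination to SoupX, probably driving up what it removes from real neurons. You might overstate the knockdown and list downstream genes that never changed.

I wouldn't draw the conclusion until you have settled the calls. CellRanger v7 can admit large numbers of low-UMI barcodes, and they can raise the contamination estimate to several times its proper level. Compare the two estimates and plot log UMIs for each library. If the knockdown has a separate low peak, rerun it with `--force-cells=9000`. That should trim the peak without abolishing it, so go higher if it disappears. Cluster provisionally and inspect what falls below that library's trough, since RNAi might produce real RNA-poor cells. If those barcodes have no distinctive markers, remove them. Recluster, run SoupX with the entire raw matrix, and repeat the comparison once the estimate is stable at nearby caps.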